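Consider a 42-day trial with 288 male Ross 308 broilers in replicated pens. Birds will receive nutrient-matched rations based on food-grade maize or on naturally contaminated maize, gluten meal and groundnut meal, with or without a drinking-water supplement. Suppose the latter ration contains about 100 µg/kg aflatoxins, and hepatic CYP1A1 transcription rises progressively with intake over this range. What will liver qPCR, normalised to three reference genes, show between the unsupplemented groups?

Because CYP1A1 transcription is taken to rise with aflatoxin intake across this range, the outcome depends on how far apart the two groups' intakes really are.

The control ration may not be toxin-free, since ordinary maize and other ingredients can carry background contamination. To erase the contrast, however, it would need to approach 100 µg/kg, or the response would have to saturate at low exposure. Food-grade maize is generally held to limits of roughly 4 to 20 µg/kg and makes up only part of the ration, so a difference of at least fivefold, and probably much more, should remain. Early saturation is excluded by the stated progressive response. Background contamination might trim the fold change, but hiding it would take substantial spoilage, which nothing here suggests.

Birds on contaminated feed may also eat less, lowering their dose. Even a fall of roughly 10 to 20% would be small beside the difference in concentration, and it would matter less still per kilogram of body weight. Liver injury could shift a reference transcript, but cancelling the signal would require the combined level of three reference genes to rise as much as CYP1A1, which is unlikely at this moderate exposure.

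Liver qPCR should therefore show higher normalised CYP1A1 mRNA in unsupplemented birds on the contaminated ration than in unsupplemented controls. This will appear as a lower ΔCq and a relative expression above one. The direction is predictable, although the information given does not fix the size of the increase.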